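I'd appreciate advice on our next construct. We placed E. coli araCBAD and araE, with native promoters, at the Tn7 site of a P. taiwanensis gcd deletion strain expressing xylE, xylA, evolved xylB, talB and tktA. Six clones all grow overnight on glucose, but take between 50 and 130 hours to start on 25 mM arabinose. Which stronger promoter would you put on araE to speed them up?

A stronger promoter would probably worsen things. Even single-copy, natively regulated araE can impair this strain, and your scattered starts suggest mutant takeover.

Build araCBAD alone into the unevolved parent, since existing uptake may suffice. Meanwhile, retest colonies from separate late cultures and sequence their cassettes, looking for repeated araE stops or frameshifts. Accept araE as the cause if the rebuilt strain matches the fast isolates in both lag and growth rate.

Other labs report mixed outcomes, so check both designs side by side. Try weak transporter expression only if the minimal cassette fails.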